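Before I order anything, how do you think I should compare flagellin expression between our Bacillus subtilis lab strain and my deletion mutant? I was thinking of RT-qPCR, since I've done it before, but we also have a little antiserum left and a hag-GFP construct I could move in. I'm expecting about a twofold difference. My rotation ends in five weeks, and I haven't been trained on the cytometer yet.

I'd use RT-qPCR, since you know it and it can resolve twofold within five weeks.

- Grow four to six independent cultures per strain and harvest at matched OD600, around 0.8 to 1.0, because hag expression changes with growth phase.
- Stabilize the RNA immediately, lyse with lysozyme, treat with DNase, and include no-RT controls.
- Normalize to two references, such as gyrA and rpoB, checking their stability and primer efficiencies, since twofold is only one cycle.

Save the antiserum for a Western with a dilution series if you need protein confirmation. The reporter is better for distinguishing fewer expressing cells from less expression per cell, since hag is bimodal, and a microscope would do for that. When harvesting, look for extra chaining, which suggests more cells have hag off.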